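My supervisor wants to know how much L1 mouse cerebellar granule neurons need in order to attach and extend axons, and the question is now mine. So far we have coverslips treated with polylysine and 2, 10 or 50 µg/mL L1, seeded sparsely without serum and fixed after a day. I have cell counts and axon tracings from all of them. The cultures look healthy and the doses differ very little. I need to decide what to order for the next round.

I must first make the glass nonadhesive, so that L1 is the only thing available to hold. Neurons can attach and grow on plain glass even under our lean conditions, apparently using proteins they shed. Our similar numbers therefore can't tell me whether L1 matters, and skipping polylysine wouldn't cure that. The explanation is an inference and other labs' experience varies, so I'll see how our neurons do on untreated coverslips.

I'll order hexagonal arrays of roughly 5 nm gold dots, made by block copolymer micelle nanolithography, and inspect each batch by electron microscopy. With one molecule on each dot, the density per µm² is 1.155 × 10⁶/d², where d is in nanometers. Spacings of 30, 55, 70, 85 and 140 nm take me from about 1,300 down to 60. I should begin near L1's native membrane density and keep going down until cells no longer attach.

At the bench, I'll passivate between the dots with polyethylene glycol (PEG) silane, put a thiol-nitrilotriacetic acid linker on the gold, and charge it with nickel. The L1 ectodomain needs its His tag at the membrane-proximal end so that it faces outward. It goes on at 1 µg/mL in PBS overnight at 4°C, followed by five 15-minute washes before plating.

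I won't believe any tracing unless PEG alone is practically free of cells. L1 staining, cell bodies and axons must all stop where the pattern stops. Bare glass will show background growth, and laminin will show that the neurons can grow well.

Counts and lengths get separate plots, since one could decline gradually while the other holds until a threshold. I'll fill in spacings around any drop or dip. Axons needn't outgrow those on glass to show that L1 suffices. Patterning also changes orientation and uniformity, so I can't attribute every difference to background removal.

If we can't get arrays, I can't assume albumin blocking will do. Any substitute must stay cell-free without L1 for the whole day.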